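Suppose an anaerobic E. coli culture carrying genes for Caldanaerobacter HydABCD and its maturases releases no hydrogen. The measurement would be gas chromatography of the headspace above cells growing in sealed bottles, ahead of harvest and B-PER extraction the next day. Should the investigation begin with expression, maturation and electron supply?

Check subunit expression first, then maturation and electron supply. Headspace hydrogen requires cells to make the subunits, install the active site and deliver electrons, so failure at any stage can remove the signal. Extraction adds another opportunity for loss: B-PER leaves HydABCD nearly inactive, which is why extracts call for gas-protected sonication with 1 mM DTT and 2 mM FMN. These cells, however, are intact when sampled, and tomorrow's lysis cannot affect today's gas. Go ahead with blots for subunits and maturases, and review the medium's iron, sulfur and fermentable substrate.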